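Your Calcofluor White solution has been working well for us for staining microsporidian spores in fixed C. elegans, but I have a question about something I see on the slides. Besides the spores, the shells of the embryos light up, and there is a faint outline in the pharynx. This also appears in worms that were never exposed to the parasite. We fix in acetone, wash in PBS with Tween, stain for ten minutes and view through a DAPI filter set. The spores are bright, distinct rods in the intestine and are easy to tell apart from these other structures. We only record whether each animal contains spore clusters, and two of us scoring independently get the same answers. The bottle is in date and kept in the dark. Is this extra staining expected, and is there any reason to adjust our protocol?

Yes, that staining is expected, and there is no reason to change your protocol. Calcofluor White binds chitin, which is present in the C. elegans eggshell and the lining of the pharynx as well as in the microsporidian spore wall. That is why you see the same structures in worms that were never exposed, and it does not indicate contamination or deteriorating dye.

For recording whether an animal contains spore clusters, the extra signal does no harm. Your spores are distinct in shape and location, and two independent scorers agree. The eggshells even give you a handy built-in control, since bright embryos in a worm with no spores show that the stain reached the inside of that animal. Keep including unexposed worms with each batch, and save an image of one alongside an infected animal for training new scorers.

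The host staining would only need attention if you later moved to automated measurement of fluorescence or infected area, when you would have to mask the embryos and pharynx. Likewise, if you ever wanted to detect infection before spores form, you would need a method such as FISH against the parasite's ribosomal RNA, because the earlier stages lack the chitin wall. For your present scoring, carry on as you are.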